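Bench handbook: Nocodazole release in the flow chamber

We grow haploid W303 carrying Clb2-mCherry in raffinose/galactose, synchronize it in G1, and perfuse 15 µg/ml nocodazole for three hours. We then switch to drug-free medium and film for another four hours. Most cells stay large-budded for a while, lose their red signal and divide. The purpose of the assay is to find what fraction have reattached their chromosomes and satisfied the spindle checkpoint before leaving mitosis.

The red signal cannot answer this, because Clb2 loss reports only APC/C activity. Under these conditions, expect somewhat over half of fully degrading cells to start with Mad2 still on kinetochores. This is slippage, and counting it as recovery inflates the answer two- to threefold. The medium switch may itself favour it. Reattachment takes up to an hour, and modelling suggests that the last few unattached kinetochores restrain APC/C too weakly to prevent chance activation.

1. Use a strain that also carries Mad2-GFP, and record both colours from G1, which supplies your baseline. Take about eleven GFP planes, 0.3 µm apart, so that small foci are caught.
2. Subtract background from Clb2, average across mother and bud, and smooth. Mark where the sustained fall begins, because that is when checkpoint status matters.
3. Tally arrested cells and partial degraders, which lose under half their signal in 90 minutes, separately. Neither has completed degradation.
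4. Deconvolve the GFP stacks, make maximum projections, and apply a Laplacian-of-Gaussian filter to bring out spots. Each cell's maximum is its localization index.
5. Put the threshold at 1.1 times the highest G1 index, just above normal background. Try neighbouring values to make sure the conclusion holds.
6. Read the index at the marked onset. Above threshold means slippage, and below means satisfaction. This is the deciding measurement, since slippers tend to leave earlier but timing cannot identify them.
7. To measure the amount of Mad2, sum a 5×5 pixel box around the focus in average projections without deconvolution. Early slippers should retain more.
8. Follow a marked chromosome as a separate check. Its missegregation frequency p predicts errors in 1 − (1 − p)^16 of cells, if all 16 behave alike and independently. Agreement with the slipping fraction is supportive, without proving that every slipper missegregates.

Report your measured fraction, since Mad2 only stands in for attachment and the expectation above rests on a single protocol.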